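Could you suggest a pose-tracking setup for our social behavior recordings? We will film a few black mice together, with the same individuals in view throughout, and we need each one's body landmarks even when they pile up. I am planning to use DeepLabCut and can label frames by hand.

Pile-ups produce images of overlapping, look-alike bodies, and there multi-animal DeepLabCut drops keypoints. Run it anyway, correct identity swaps, and draw two individually colored points per mouse onto the video. On that marked footage, train and run a single-animal EfficientNet_b0 project with separate body parts for each mouse. This recovers more correct points, sometimes with more misplaced ones. That is established for version 2.2.3, so compare both trackers on your own hand-labeled, held-out pile-ups, dividing correct points by all true points. Switch if the marked version wins with tolerable misplacements.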